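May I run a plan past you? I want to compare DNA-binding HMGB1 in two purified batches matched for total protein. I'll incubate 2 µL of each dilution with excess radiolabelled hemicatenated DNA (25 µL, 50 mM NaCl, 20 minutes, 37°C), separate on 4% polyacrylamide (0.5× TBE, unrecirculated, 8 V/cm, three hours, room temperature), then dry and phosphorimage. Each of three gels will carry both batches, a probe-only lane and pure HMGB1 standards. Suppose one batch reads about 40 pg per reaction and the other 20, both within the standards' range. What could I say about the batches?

The step I'd look at hardest is dilution, because tube walls and tips aren't inert to tiny amounts of a highly charged protein. Your readings correspond to only 10 to 20 ng/mL in the added sample, where adsorption can be substantial in bare buffer. You don't give the diluent, so include BSA or a little nonionic detergent if it isn't already there, for standards too. To invent the difference, though, one batch would have to be recovered half as well as the other every time. With matched protein diluted alike in the same buffer, losses should be largely shared, threatening the absolute amounts more than the ratio.

The gel could also lose complexes during three hours at room temperature. However, HMGB1 binds hemicatenanes exceptionally tightly, low ionic strength favours retention, and 0.5× TBE normally copes with this run without recirculation. Any modest dissociation also affects the standards on the same gel, so it is a poor explanation for a twofold gap.

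Finally, exposure to air can oxidise HMGB1's cysteines and alter DNA binding. Twenty minutes in a common reaction buffer is unlikely to affect just one batch. If they already differ in oxidation from purification or storage, that is part of the difference you want to measure.

Assuming those readings come from equal dilutions, you could say that the first batch has about twice the hemicatenane-binding HMGB1 per unit of total protein, expressed as equivalents of your standard. Excess probe and readings within the curve support that comparison. It wouldn't tell you whether the weaker batch contains less HMGB1 or a larger inactive fraction, nor that the stronger batch is fully active. A stained protein gel or quantitative immunoblot would help separate content from activity.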